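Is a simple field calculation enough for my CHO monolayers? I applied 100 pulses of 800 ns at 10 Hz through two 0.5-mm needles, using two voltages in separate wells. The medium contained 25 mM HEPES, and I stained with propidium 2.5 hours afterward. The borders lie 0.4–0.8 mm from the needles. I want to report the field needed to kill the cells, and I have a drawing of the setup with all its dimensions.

Yes, go ahead with the images you have. A uniform-medium calculation becomes doubtful when lethal trains use pulses of about 100 µs or longer, because bubbles can insulate a thin cathode and redirect the current. That calls for a wider cathode. Your pulses are over a hundred times shorter, well within the range where identical thin needles serve. Your staining time also allows for resealing while avoiding the next-day detachment and repopulation that can make thresholds look too high.

Model the needles, well, and liquid depth at 1 V, and read the field about 5 µm above the plastic. Find the distance r from the anode's center to the lesion edge, at right angles to the line between the needles. Multiply the field per volt at r by your applied voltage, and report it with the pulse duration, number, and rate.

Findings differ among labs, so make the routine checks: your two voltages should give matching thresholds, and a thermochromic sheet under the tips should show little heating.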